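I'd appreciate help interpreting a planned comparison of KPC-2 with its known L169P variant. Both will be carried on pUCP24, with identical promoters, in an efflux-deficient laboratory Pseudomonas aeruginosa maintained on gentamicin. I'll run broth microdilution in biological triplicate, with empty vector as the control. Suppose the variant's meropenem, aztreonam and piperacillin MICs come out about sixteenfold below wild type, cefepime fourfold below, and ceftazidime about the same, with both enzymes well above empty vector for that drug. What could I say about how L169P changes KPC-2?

My starting point is that broth microdilution was built for fast-growing aerobic bacteria that grow evenly in Mueller-Hinton broth and keep their resistance overnight. P. aeruginosa fits, and pUCP24 replicates in it. Using the MIC to compare enzymes also assumes that the cloned enzyme is what sets the endpoint. Could the host's AmpC or permeability be setting it instead? Those are shared by all three strains, efflux is reduced, and both enzymes sit well above empty vector for ceftazidime. The unchanged ceftazidime MIC therefore isn't just host background, and provided it falls within the dilution range, I take it as real retained protection.

Next I wonder about enzyme abundance. Identical promoters don't guarantee equal periplasmic protein, and a proline in the omega loop could well destabilise the enzyme. Could that explain everything? Less of an otherwise unchanged enzyme should erode protection against ceftazidime too, especially as KPC-2 hydrolyses it poorly and has little capacity to spare. MICs don't scale identically with enzyme level for every drug, but a sixteenfold loss for three substrates alongside no loss for a poor one is hard to get from abundance alone. Lower abundance might contribute to the losses, but that would imply that each variant molecule handles ceftazidime better.

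So I would say that L169P shifts the substrate profile of KPC-2, substantially reducing protection against meropenem, aztreonam and piperacillin, reducing it moderately against cefepime, and preserving it against ceftazidime. That fits an altered omega loop, which helps shape the active site and position the deacylation machinery. I would call this relative specialisation towards ceftazidime, and report any variant MIC that matches empty vector as no detectable protection. I wouldn't translate the MIC ratios into catalytic ratios or claim faster ceftazidime hydrolysis, since those claims need protein levels and purified-enzyme kinetics.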